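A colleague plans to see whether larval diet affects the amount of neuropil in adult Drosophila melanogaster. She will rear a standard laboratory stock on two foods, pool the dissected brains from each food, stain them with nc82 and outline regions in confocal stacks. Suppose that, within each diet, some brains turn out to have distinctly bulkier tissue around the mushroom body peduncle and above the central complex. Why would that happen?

A pool of both sexes produces this pattern. Males have a larger ring around the peduncle, a larger arch above the central complex, a larger lateral junction where these meet, and a larger pars intercerebralis at the dorsal midline. Taken together, the male-enlarged regions are about 40% bigger. The enlargement follows sexual differentiation rather than the chromosomes themselves, so females mutant for transformer have fully male neuropil.

Her plan therefore needs a sex for each brain, or an uneven sex ratio could pass for an effect of food. For brains already pooled, she should compare raw slices with known males and females at matching depths. The ring, arch and junction come first, since they carry a stronger statistical signal than the familiar glomerulus DA1. She should then inspect the pars intercerebralis and use DA1 as support. Informed observers are essentially always right on evenly stained laboratory brains.

Her flies are still to be dissected, however, and these regions are among her outcomes. She should sort the intact adults by external anatomy and compare diets within each sex.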